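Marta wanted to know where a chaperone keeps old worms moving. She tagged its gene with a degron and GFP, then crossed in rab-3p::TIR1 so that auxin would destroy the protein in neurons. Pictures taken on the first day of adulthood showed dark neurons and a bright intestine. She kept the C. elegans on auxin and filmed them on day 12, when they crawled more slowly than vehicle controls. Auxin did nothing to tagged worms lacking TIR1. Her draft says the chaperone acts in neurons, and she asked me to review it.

The draft relies on a day 1 picture to explain a day 12 phenotype. Promoter specificity can change with age, and rab-3 transgenes can turn on in the intestine from about day 5 of adulthood. A rab-3p::sid-1 strain can also respond to intestinal RNAi. If TIR1 follows that pattern, Marta has been depleting the gut protein for about a week. Her control without TIR1 cannot expose this, since the transgene would be the source of the leak.

The evidence covers only a few constructs, so she needs to check her own. I suggested these steps.

1. Image a reporter for the promoter on adult days 1, 5, 10 and 12, paying attention to the posterior intestine. Include nontransgenic worms of each age, because the gut autofluoresces.
2. Test for activity in the actual TIR1 line, since expression too faint to see may still work. Use degron-tagged reporters in intestine, hypodermis and muscle, with ubiquitous TIR1 as the positive control and no TIR1 as the negative.
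3. Measure depletion in old adults, which matters most. At each imaging age, compare the tagged chaperone in auxin and vehicle animals, both inside and outside the nervous system.
4. Put the tagged strain without TIR1 through the same measurements, to confirm that auxin alone leaves protein levels unchanged, as it does crawling.
5. Deplete the chaperone with intestinal TIR1, verify the loss, and film on day 12. Similar slowing means leakage could explain her result, although neurons might still contribute. Normal crawling strengthens the neuronal reading.

She can name neurons if depletion stays confined to them through day 12, or if independent evidence excludes the other tissues. For now, the draft should say that the chaperone is needed in TIR1-expressing cells, which may include the aging intestine.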